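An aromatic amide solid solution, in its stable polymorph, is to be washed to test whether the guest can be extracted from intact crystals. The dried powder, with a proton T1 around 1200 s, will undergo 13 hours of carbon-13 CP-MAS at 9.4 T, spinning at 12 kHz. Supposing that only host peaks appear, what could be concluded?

Model answer. The argument depends on missing a weak signal in a measurement that can seldom be repeated. Slow recovery allows little averaging, so minor components can vanish into noise while major ones remain visible. This run holds only about thirty scans. Retained guest could easily be overlooked, and the wash wrongly credited with removing it.

A meaningful test needs faster relaxation without dissolving the crystals. Dry milling with a copper salt can shorten this solid's T1 to about 1 s while preserving the polymorph, probably through spin diffusion to the paramagnetic ions. Ball-mill washed and unwashed portions separately with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes. Confirm that each diffraction pattern is unchanged, remeasure T1, and recycle at 1.3 times its value. Absence after washing supports extraction only if the unwashed control shows clear guest peaks.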